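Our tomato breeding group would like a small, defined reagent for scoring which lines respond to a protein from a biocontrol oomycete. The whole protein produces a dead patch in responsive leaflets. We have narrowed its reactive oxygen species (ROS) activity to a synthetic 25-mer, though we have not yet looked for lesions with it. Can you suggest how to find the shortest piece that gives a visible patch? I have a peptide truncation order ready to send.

Before ordering, compare that 25-mer with the identical segment fused behind His-tagged maltose-binding protein (MBP). Free peptides can produce ROS without a lesion even when their fusions kill, so your whole order could look inactive despite containing the right sequence. This is known from one fungal family in Nicotiana benthamiana and needs checking in tomato.

Make the fusion in E. coli, purify it on nickel resin, and do not cleave it. Titrate the whole protein from about 1 nM to 1.5 µM in a responsive line, then choose a common dose well above the half-maximal one, such as 1 µM. Include identically purified MBP and the full-length fusion on each leaf, and score days two to five in three independent runs.

If the peptide kills reliably, send your order. Otherwise, map lesions with fusions, including one extended by four native residues on each side. Reject a segment only when its mass-verified fusion repeatedly behaves like MBP while a longer one kills. Screen your lines with the format you validated, since removing MBP may remove the lesion.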